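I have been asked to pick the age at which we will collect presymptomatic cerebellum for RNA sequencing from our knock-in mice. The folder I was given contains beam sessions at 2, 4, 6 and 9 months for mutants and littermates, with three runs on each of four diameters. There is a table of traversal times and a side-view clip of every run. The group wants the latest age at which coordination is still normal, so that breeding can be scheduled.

A mouse that can no longer walk a beam can sometimes crawl it in much the same time. If I date onset from slowing, I could end up sequencing affected animals and calling them presymptomatic.

So the clips come first. With genotype and age hidden, I will mark stepping on top with a lifted belly as walking, dragging or side-clasping as crawling, and falls, jumps and rescues as failures. Walking success is walks over all attempts. At every age and diameter I will count mice that walked most runs and compare genotypes by Fisher's exact test at 0.05/4. I cannot rely on one beam, since the earliest change might be confined to the middle sizes or the smallest.

My candidate age must precede any divergence in style, failures, slips or times, on beams that challenge controls. Even then I will write "no impairment detected". Where crawling appears, I will want weights, hanging wire results and a ladder test before blaming coordination.

Findings differ among labs, and our crawlers may simply be slow. I will plot their times beside the walkers' times, beam by beam, to find out.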